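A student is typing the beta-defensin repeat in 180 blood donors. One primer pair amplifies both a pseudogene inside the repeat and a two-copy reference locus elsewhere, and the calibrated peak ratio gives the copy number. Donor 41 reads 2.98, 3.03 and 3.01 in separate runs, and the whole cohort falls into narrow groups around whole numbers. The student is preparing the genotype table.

**1. Do these runs establish that donor 41 has three copies?**

No. They establish that three copies amplify. A variant under a primer can silence a fourth copy in every run, giving an equally sharp integer. Pseudogenes are especially prone to this because they accumulate poorly catalogued variants.

**2. What belongs in the table today?**

Enter 3 under "Copies detected by single-locus paralog ratio test (PRT)". Add the footnote "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." The entry means that three were detected and four are not excluded. Do not raise it without evidence.

**3. What would settle the count?**

Measure several sites in the repeat, preferably in functional genes, using multiplex ligation-dependent probe amplification or about three PRTs with non-overlapping primer sites and different references. Include the cleanest samples, since dropout passes quality filters. Agreement supports three. If the other markers give four, amplify from outside the original primer sites, then clone and sequence. Expect a variant in roughly one target clone in four, and check that it fails under assay conditions.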